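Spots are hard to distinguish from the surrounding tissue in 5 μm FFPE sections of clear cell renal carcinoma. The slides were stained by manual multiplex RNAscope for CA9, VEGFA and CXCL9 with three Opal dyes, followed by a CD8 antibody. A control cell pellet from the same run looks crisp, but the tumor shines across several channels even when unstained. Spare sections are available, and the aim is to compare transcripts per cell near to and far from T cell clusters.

Repeat the assay on spare sections, adding an alkaline peroxide photobleach once AMP3 is finished and before the first HRP reagent goes on.

Keep to that position even though pretreatment looks safer. Exposure before hybridization harms staining, presumably through alkaline breakdown of the RNA, and cells with little CXCL9 could be scored as having none. Treating finished slides could destroy the Opal signal. Just after amplification, the trees are built and tolerate the bath reasonably well, and there is no enzyme or dye on the slide to damage.

1. Pretreat as usual, with target retrieval and protease. Keep the kit's peroxide block in its normal place.
2. Hybridize the three probes and run AMP1, AMP2 and AMP3 with their washes.
3. Give the slides a short PBS rinse.
4. Freshly prepare PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide.
5. Submerge the slides flat in a clear dish of this solution, and stand it on a white lightbox for 30 minutes.
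6. Wash thoroughly with sterile deionized water and then wash buffer, so that carryover cannot inhibit HRP.
7. Apply the HRP reagent, fluorophore and HRP blocker for each channel in turn.
8. Stain for CD8, counterstain and mount.

Pilot this before committing valuable slides. Support for the timing is limited to qualitative experience with automated staining. It should carry over to the manual kit, but it has not been shown to preserve every spot. Stain neighboring sections for PPIB or POLR2A and for dapB, each with and without bleaching, and image them all alike. Look for lower background, steady positive spots per cell and essentially no dapB signal. If positive counts slip, reduce the time in the dish while keeping the step after AMP3. Blocks that already give distinct spots need no bleach.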